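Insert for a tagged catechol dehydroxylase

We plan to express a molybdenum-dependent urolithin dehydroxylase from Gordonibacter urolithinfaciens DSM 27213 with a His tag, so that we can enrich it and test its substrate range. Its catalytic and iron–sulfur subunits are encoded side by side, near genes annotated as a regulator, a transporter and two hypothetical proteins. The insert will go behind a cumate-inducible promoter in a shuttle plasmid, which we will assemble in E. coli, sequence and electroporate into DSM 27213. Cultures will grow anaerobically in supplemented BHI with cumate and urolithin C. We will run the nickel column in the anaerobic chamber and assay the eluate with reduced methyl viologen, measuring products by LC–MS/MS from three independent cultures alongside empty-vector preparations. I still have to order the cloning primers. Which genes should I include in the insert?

Your expression host is the strain the enzyme came from, which settles most of this. The usual reason to clone a whole cluster is that a foreign host may lack the right molybdenum cofactor or a dedicated maturation protein. DSM 27213 already has that machinery, and urolithin C should induce any parts that are made only when substrate is present. Even if one of the hypothetical proteins is a chaperone, the chromosome should supply it. Strong expression could outrun that supply, but I would expect this to lower the active fraction without preventing detection by LC–MS/MS.

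The regulator is unnecessary because cumate drives your insert, and the transporter is already there for uptake during growth. In the assay, methyl viologen supplies the electrons, so you should not need the physiological donor either. The iron–sulfur subunit is different. It probably carries electrons to the active site and stabilizes the complex, and it is needed in equal amounts with the catalytic subunit. Leaving it to the chromosome risks an eluate full of unpaired, inactive protein.

For substrate range, the concern is that a dehydroxylated product looks the same whichever enzyme made it, and Gordonibacter has several related enzymes. Any that stick to nickel on their own should also appear in your empty-vector preparations, as should any chemistry caused by reduced viologen, so those are covered. That control would miss a related catalytic subunit carried through by a tagged iron–sulfur partner. Such swapping may be uncommon, but it is a reason to put the tag on the catalytic subunit, which determines specificity. Pairing with the chromosomal copy of its own partner is harmless.

I am fairly confident that the two structural genes are all you need. Order primers to amplify the catalytic and iron–sulfur genes together in their native order, with the His tag on the catalytic subunit, placed so that it leaves the junction between the genes and the downstream ribosome binding site intact. Then go ahead as planned.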